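Dear student,

Anyone new to probe-based single-cell RNA assays would expect a gene's three probes to contribute about equally. In fact one can provide almost every count, perhaps through differences in binding or access to the target. Judged by a weak probe alone, an abundant RNA would seem barely there. Detection depends on the fit between tool and sequence.

That brings me to your project.

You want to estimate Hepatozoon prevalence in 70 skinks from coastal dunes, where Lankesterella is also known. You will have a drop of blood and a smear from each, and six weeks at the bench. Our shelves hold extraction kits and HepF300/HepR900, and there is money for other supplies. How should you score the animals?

Some of your tubes may hold two related targets for one detection step. If that step serves them unequally, the loser reads as rare or absent whatever its abundance. Your primers could treat Hepatozoon as a weak probe treats its RNA, pulling your estimate down.

You couldn't guess this from their name, but HepF300/HepR900 do prefer eimeriorinids such as Lankesterella in mixed infections. A spotless Lankesterella trace tells you nothing about Hepatozoon. I would screen every skink by melt-curve qPCR, with blood DNA at 10 ng/µl, and sequence samples showing a second peak. If you use our primers instead, follow every eimeriorinid read with the hemogregarine-specific HEMO pair. Trust gamonts on a smear, but never let a blank smear close the case.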